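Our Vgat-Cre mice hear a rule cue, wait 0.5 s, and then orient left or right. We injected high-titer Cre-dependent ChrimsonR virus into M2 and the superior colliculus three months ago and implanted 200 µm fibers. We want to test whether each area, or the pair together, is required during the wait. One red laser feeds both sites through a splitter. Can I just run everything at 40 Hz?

I would not, because M2 may still be inhibited when the mouse turns, making a movement deficit look like a waiting-period deficit. Network recovery can be much slower than opsin or receptor kinetics imply.

Try 10 Hz for M2 and 20 Hz for the colliculus, using 635 nm, 2 ms and 2 mW at each cable tip. Those are provisional values with little replication. Check each site with an awake optrode recording at matched expression time, delivering roughly 20 trains of 0.5 s per rate from 5 to 40 Hz. Compute 1 − (train firing / baseline firing) for suppressed units and watch how soon they recover. Settle on the slowest rate that almost eliminates spikes and releases them promptly.

For paired illumination, your splitter forces one rate, so take the lower. If that is 10 Hz, report the colliculus as partly silenced and compare only against single-site trials at those same settings.

Include intertrial light too, although unchanged choices there will not prove that inhibition ended on time. Remember also that collicular GABAergic cells can inhibit distant targets.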